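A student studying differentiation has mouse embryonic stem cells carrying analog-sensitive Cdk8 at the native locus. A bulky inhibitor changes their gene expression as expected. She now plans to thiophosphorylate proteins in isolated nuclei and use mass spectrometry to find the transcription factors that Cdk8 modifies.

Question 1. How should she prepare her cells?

She should express extra tagged analog-sensitive Cdk8 in the knock-in, check its level by immunoblot and verify that cyclin C coprecipitates with it.

Question 2. Why might her existing line fall short?

Successful inhibition says little about labeling yield. Native amounts of kinase may mark too few molecules, so real substrates go undetected.

Question 3. Is the addition always needed?

No, and its benefit has not been widely tested. She should compare both lines with negative controls by thiophosphate ester blot. The original suffices if it gives strong specific labeling and recovers known targets.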